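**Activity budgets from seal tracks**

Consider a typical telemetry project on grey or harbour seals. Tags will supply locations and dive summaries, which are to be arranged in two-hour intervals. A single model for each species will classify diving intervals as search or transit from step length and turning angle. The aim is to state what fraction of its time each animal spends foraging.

With only two movement states, intermediate movement has no category, and some slow, winding stretches are scored as transit. Allowing a second search state raises labelled search negligibly in some individuals and by over 40% in some harbour seals, so a flat adjustment fails.

Also fit a pooled hidden Markov model with focused search, broad search and transit, regarding both searches as putative foraging. Compare individual budgets and map the changed intervals. Retain two states when conclusions agree. When they differ, report the three states separately if the changed stretches are slow and winding, and otherwise give both budgets.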